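A pellet of protein forms when serum is mixed with acetonitrile and spun. Analysts discard it and measure metabolites in the liquid. Unless the serum is acidified first, many signals are weaker, probably because protein-bound compounds end up in that pellet.

The water used to rinse separation salts from soil minerals is also discarded, and it takes organic carbon along, in amounts that vary between soils. In each procedure, the waste can claim a particular share of the target and bias what remains.

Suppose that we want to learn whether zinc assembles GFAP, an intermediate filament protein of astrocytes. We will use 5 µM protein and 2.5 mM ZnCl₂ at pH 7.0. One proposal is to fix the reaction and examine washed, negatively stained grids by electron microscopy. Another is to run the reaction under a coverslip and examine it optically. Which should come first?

Only the first proposal generates waste that nobody inspects. When retention depends on adhesion, weakly held structures are underrepresented, however common they were. Large GFAP assemblies could be the equivalent of the bound metabolites or the rinsed-out carbon, and their loss would make zinc appear ineffective.

That remains a suspicion for GFAP. Its relative vimentin, however, forms optically visible bundles in zinc while fixed grids show little but irregular fragments, probably because the bundles fail to adhere or are washed away.

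Begin with the coverslip. Mix 5 µL each of 10 µM GFAP and 5 mM ZnCl₂ on glass, cover, and allow 15 minutes without drying. Inspect it unwashed by differential interference contrast, then by fluorescence with a fifth of the protein labelled, including a protein-free control. Fibres here, alongside sparse grids, would confirm the suspicion. An empty slide cannot exclude single filaments, so retain electron microscopy for those and for NaCl controls.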